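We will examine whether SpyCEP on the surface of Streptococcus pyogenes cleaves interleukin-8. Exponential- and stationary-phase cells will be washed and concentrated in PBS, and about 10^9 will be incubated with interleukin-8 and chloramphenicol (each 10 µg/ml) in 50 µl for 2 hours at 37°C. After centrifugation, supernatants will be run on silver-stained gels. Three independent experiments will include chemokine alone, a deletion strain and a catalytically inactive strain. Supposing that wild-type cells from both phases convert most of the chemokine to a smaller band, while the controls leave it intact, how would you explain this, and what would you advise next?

Silver stain responds to any protein, so I first ask whether the smaller band could be something the bacteria released, while interleukin-8 simply stuck to the pellet. With 10^9 cells, some leakage and adsorption are plausible. But each reaction contains 500 ng of chemokine, and these effects would have to remove most of it and supply a replacement band only when SpyCEP is active. The inactive strain should present essentially the same surface, yet it leaves the chemokine intact in the supernatant, so I can set that aside.

Could another protease be responsible? SpeB is the obvious candidate in stationary phase, but washing removes most secreted enzyme, and both mutants should still make it. If SpyCEP were not doing the cutting, I would expect the smaller band in those lanes too. Its absence with two different mutations is persuasive.

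I also wonder whether the enzyme is really on the cells, since SpyCEP can be shed. Washing removes what accumulated in culture, and chloramphenicol blocks new synthesis, so the activity must come from enzyme the cells brought with them. Some could detach during the two hours, but that would barely alter the interpretation for a protein anchored to the wall.

I would therefore explain the result as cleavage of interleukin-8 by cell-associated SpyCEP, present and active in both growth phases. The shift fits its known removal of the C-terminal 13 residues, about 1.6 kDa. Next I would confirm the product by intact mass spectrometry, expecting a cut between Gln59 and Arg60 of the 72-residue form, and test for reduced neutrophil activation or chemotaxis. Because conversion is nearly complete, it does not show that the phases have equal activity, so I would compare them using shorter incubations and cell dilutions, alongside supernatant from cells incubated without chemokine to measure any shed contribution.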